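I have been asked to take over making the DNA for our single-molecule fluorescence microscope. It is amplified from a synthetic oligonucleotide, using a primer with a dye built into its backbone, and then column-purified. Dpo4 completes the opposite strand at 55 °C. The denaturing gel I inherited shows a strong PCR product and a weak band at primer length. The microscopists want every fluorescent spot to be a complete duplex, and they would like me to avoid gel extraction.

The usual shortcut would be to put Exonuclease I straight into the fill-in tube, but that cools my visible primers to 37 °C beside active Dpo4 and dNTPs. Short matches could then hold long enough to be extended. I would get fluorescent primer dimers that resist the nuclease, and I cannot assume digestion would get there first.

So my essential step is a column immediately after the 55 °C incubation. Brief heating will not dispose of a thermostable polymerase. I could skip this only if a SYBR Gold denaturing gel showed no primers.

I will bring the eluate to 1X ThermoPol, add 0.5 µl of Thermolabile Exonuclease I per 100 µl, and digest for 4 minutes at 37 °C. The tube will wait on ice until the block is ready for 1 minute at 80 °C. I will finish with another column, washing twice and eluting in 10 mM Tris-HCl, pH 8.0.

The evidence for this is only qualitative, so I will compare undigested and digested aliquots on native and denaturing gels, watching for new short bands.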